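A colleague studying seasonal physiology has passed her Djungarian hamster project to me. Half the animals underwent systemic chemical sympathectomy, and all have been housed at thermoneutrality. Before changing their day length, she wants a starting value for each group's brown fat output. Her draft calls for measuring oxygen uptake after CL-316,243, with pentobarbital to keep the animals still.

I should measure these hamsters awake. With sympathetic support missing everywhere, anesthesia probably restricts oxygen delivery, making even healthy brown fat appear feeble. I'm extrapolating from sparse mouse evidence, so I'll pilot the dose and timing.

To manage the noise that worries her, I'll acclimate each hamster to a warm chamber and inject saline first as its handling control. Once the trace flattens, I'll give CL and calculate the lasting rise over baseline. Any group difference then needs checking by respirometry on fresh brown fat suspensions from a subset, where circulation cannot interfere.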